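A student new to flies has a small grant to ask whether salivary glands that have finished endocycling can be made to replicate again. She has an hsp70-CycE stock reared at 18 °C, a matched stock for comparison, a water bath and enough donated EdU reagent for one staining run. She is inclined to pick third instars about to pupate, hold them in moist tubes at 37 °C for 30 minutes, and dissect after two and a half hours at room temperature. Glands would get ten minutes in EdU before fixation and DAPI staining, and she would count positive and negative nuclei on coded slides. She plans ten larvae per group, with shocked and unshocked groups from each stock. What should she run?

The four groups suit the question. Shocking the matched stock reveals any effect of heat alone, while the unshocked hsp70-CycE larvae reveal leaky expression, which rearing at 18 °C should keep low. Larvae about to pupate should have largely finished endocycling, and any stragglers will show up in the controls. Some may form puparia during recovery, but their glands will not break down until many hours later.

The timing is reasonable, though not guaranteed. Thirty minutes at 37 °C should give a strong pulse of Cyclin E, and two and a half hours allows recovery and entry into S phase. Ten minutes of EdU should be enough for polytene nuclei that are actively replicating. A time course would spread her limited reagent too thinly.

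The larger risk lies in interpreting a blank slide. EdU must enter living tissue, be incorporated and then be detected by a click reaction, and the donated reagents are untested. Since all three control groups are expected to be negative, a failure anywhere along that route would look exactly like glands that cannot restart. EdU will, however, also enter any other cycling cells in the tube. The small imaginal ring cells near the duct may label, as may attached tissue, and counting these as secretory nuclei could create a false positive. Their size makes them easy to distinguish, and cycling tissue from the same larvae provides a check at almost no cost.

She should run the four groups of ten as planned, carrying a few brains or wing discs through EdU and staining in each tube with the glands. She should score only the giant secretory nuclei, giving one labelled fraction per larva. Labelling specific to shocked hsp70-CycE glands would support renewed replication, while blank glands beside labelled discs would mean that none was detected under these conditions.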